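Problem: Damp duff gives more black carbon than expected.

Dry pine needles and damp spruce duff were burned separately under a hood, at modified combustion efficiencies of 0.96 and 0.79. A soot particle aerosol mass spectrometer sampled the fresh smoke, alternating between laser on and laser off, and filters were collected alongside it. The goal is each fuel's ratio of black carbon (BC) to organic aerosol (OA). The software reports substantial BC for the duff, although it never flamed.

Likely cause: The 1064 nm laser probably chars organics, making refractory carbon inside the instrument. In smoldering smoke, C₅⁺ and larger clusters can supply about nine tenths of the cluster signal, so adding everything inflates BC roughly tenfold.

Remedy: End the BC sum at C₄⁺ for both fuels. The common C₁⁺–C₅⁺ sum retains C₅⁺, the largest part of the excess. Laser-off subtraction and better fitting cannot remove ions that the laser itself creates.

1. Fit the clusters through C₂₅⁺ at high resolution, separating C₅⁺ from C₂H₄O₂⁺ at m/z 60.

2. Assign only C₁⁺–C₄⁺, at m/z 12, 24, 36 and 48, to BC. Because organics interfere at C₁⁺, constrain it from C₃⁺ with your calibrant's ratio.

3. Calculate BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE) from nitrate-equivalent masses. CE is collection efficiency, and RIE is BC's relative ionization efficiency, which must be based on the same four ions.

4. Divide by OA from the same laser-on periods. Laser-off OA tends to be lower and would inflate the ratio.

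5. Plot Σ(C₅–C₂₅)/Σ(C₁–C₂₅) against combustion efficiency. A duff value approaching 0.9, with prominent C₅⁺, points to the artifact.

6. Obtain thermal-optical elemental carbon (EC) and organic carbon (OC) for burns spanning your conditions. Correct OC for adsorbed vapor using a quartz filter behind Teflon. Compare both the four-ion and full-sum BC/OA with EC/(1.8 × OC), replacing 1.8 with your own OA/OC if you measured it. Both should agree reasonably for the needles, but expect only the four-ion ratio to agree for the duff.

Limits: Charring is inferred, and the evidence is narrow, so run the filter check on your own instrument. Agreement supports BC/OA rather than absolute BC mass. Do not carry the cutoff over unchecked to materials such as fullerene-rich soot, whose large clusters are real refractory carbon.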